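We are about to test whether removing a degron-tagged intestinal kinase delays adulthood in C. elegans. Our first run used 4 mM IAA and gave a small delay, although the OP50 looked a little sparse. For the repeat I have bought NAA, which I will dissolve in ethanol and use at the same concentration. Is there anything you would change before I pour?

Get the potassium salt, K-NAA, and dissolve it in water. At 4 mM, NAA in ethanol is unlikely to restore your lawn, and hunger also delays adulthood. The evidence favoring the salt is slim, so compare equally seeded plates first.

Then time development on both K-NAA and IAA, since they can give different answers and neither is always superior. Begin at 1 mM, increasing it only for incomplete depletion. Pair K-NAA with plain agar and IAA with exactly as much ethanol as its stock contributes. Include untagged worms throughout before believing a small delay.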